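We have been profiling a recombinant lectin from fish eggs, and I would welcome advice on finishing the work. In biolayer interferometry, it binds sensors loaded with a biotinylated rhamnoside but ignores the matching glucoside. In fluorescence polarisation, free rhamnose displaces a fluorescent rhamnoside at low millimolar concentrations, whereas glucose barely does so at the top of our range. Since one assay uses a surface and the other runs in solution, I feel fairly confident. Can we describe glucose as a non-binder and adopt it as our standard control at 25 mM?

First measure the binding of unmodified glucose directly. Your instruments differ, but they overlook the same thing. The sensor's glucose is linked through its anomeric carbon, so it cannot enter a pocket that buries that position. Polarisation, although performed in solution, reports only on sites holding the fluorescent probe. Glucose could occupy a separate pocket with an affinity rivalling that of rhamnose and still give both your results. Nobody knows how frequent this is, so test your own protein.

1. Set up isothermal titration calorimetry for rhamnose, glucose and a few other possible controls. Dialyse the lectin and dissolve the sugars in the dialysis buffer.
2. Begin with roughly 50 µM protein and twenty injections of 2 µL, using 20–50 mM sugar. Subtract a sugar-into-buffer run for each. Adjust concentrations until the final sugar level is several times Kd.
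3. Fit the curves and calculate c = n[protein]/Kd, where n is the number of sites per protein. Below about 1, the data cannot define n well, so fix it at several reasonable values and make sure Kd hardly moves.
4. Rerun any featureless titration at another temperature, since binding sometimes produces almost no heat.
5. Calculate IC50(glucose)/IC50(rhamnose) and Kd(glucose)/Kd(rhamnose). If glucose never reaches half displacement, treat the first as a lower bound. Agreement within a few fold fits shared sites, while a much greater IC50 ratio points to separate ones.
6. Investigate a mismatch by titrating glucose with saturating rhamnose in both cell and syringe. Independent binding should survive. A structure of the complex is another way to check.
7. Choose a control with low occupancy, [sugar]/(Kd + [sugar]). At 25 mM, even a Kd of 100 mM gives 20%.

For now, say that the immobilised glucoside was not bound, that glucose competed poorly, and that its solution affinity is undetermined. Should it bind, that alone would not make it a natural ligand.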